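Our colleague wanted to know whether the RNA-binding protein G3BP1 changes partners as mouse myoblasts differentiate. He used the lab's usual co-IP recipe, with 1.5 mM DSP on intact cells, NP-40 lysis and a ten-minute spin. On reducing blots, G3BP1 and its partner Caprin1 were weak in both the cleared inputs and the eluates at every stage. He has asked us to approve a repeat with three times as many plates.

G3BP1 self-associates in large RNA-protein assemblies, and it was already scarce before the beads went in. That points to the discarded pellet. DSP may have stitched those assemblies into sedimenting networks, in which case extra plates would only supply more of an unrepresentative soluble remnant.

He should first try roughly a hundredfold less crosslinker, around 10 µM. Stepping down to 750 and 375 µM could leave the bait insoluble and wrongly suggest that dose is irrelevant. We recommend 0, 0.5, 1, 5, 10, 25, 50 and 100 µM, each for 30 minutes at room temperature, followed by a Tris quench. He should keep the pellets, blot them reduced beside equal cell equivalents of supernatant, and calculate pellet signal over soluble signal for both proteins. The working dose is the highest that keeps both ratios near their uncrosslinked baselines.

Applying this FMRP-based range to G3BP1 is plausible but unproven. He should check it at each stage, and confirm through non-reducing gels and Caprin1 recovery that the chosen dose achieves more than omitting DSP.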